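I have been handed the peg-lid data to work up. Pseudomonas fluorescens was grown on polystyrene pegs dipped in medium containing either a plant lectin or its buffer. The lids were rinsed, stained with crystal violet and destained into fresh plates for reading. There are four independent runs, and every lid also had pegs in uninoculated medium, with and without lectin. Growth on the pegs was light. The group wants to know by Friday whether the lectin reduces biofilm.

My first decision is what to subtract. Pairing each culture with its own sterile pegs looks tidy, but assumes that lectin holds as much dye with bacteria as without. Protein can stain more on sterile plastic, perhaps because cells otherwise degrade it or compete for space. Moving the lid to a fresh plate won't help, since any coating travels with the pegs. I could manufacture inhibition by oversubtracting.

So I'll plot all four raw groups and blank both cultures against the sterile buffer pegs. For each run, D is lectin culture minus buffer culture, and I'll test D across the four runs. Separately, I'll report the interference, I, as sterile lectin minus sterile buffer.

If sterile lectin pegs clearly outstain lectin cultures, they cannot be those cultures' background. Paler ones wouldn't prove additivity, though. Assuming anywhere from none to all of the interference persists, the effect lies between D − I and D, sampling error aside.

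With growth this light, I must also confirm that buffer cultures clearly exceed their blank. Anything ambiguous gets viable counts from unstained pegs.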